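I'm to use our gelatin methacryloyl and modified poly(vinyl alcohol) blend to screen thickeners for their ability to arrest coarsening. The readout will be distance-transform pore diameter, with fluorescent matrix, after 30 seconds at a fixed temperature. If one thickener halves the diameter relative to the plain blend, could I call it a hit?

That readout never asks whether a boundary belongs to the structure I care about, so anything similar gets included. Biofilm assays suffer this way: virus-treated bacteria that can't make biofilm still form clumps, which get scored as the real thing.

For me, the intruders would be matrix droplets inside pores. Correctly segmented but treated as walls, they can halve a diameter. A thickener that merely encouraged trapping would look like one that stopped coarsening, though I can't predict whether any will.

Before calling a hit, I'll look through the pores in treated and plain gels. I'll count islands enclosed in 3D as pore space, recalculate, and measure some pores manually, ignoring droplets. The thickener qualifies only if its wall-to-wall widths are still smaller.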